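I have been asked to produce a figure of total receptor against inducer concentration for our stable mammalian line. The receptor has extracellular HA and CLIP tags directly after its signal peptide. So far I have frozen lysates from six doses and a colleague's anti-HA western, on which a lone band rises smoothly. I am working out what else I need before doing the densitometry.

I will reprobe with anti-SNAP/CLIP and plot (mature + immature) / loading signal, using background-subtracted bands. Even in denatured samples, anti-HA may be blind to the dominant, N-glycosylated mature form, so that smooth rise might track only immature receptor.

To label the bands on the new blot, I need parental cells and a culture induced entirely in about 6 µM tunicamycin. The former should lack both bands, and the latter should trade the slow, mature band for a faster one.

Few data support generalizing this, so I'll compare both antibodies on identical lysates.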